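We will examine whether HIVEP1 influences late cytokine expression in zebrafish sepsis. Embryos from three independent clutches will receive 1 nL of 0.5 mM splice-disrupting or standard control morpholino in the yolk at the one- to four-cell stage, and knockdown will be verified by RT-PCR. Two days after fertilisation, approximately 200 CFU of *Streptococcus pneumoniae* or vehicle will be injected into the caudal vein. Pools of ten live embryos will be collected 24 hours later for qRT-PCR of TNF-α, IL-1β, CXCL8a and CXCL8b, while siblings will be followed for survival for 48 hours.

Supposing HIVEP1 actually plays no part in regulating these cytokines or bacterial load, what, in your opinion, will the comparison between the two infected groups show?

If HIVEP1 affects neither these cytokines nor bacterial load, I need some other route for the groups to differ. The obvious one is the morpholino itself, since some sequences provoke p53 or innate immune responses that the standard control does not, and RT-PCR confirmation of missplicing would not exclude that.

How large might this be? One nanolitre at 0.5 mM is 0.5 pmol, or roughly 4 ng, which is a moderate dose. Sampling comes three days later, against a pneumococcal response likely to raise these transcripts severalfold to tens of times. An artefact would have to rival or amplify that response. That is possible for an unlucky sequence, but I would not expect it in normal-looking embryos, and the vehicle-injected morphants should expose any substantial baseline inflammation.

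I also wonder about collecting only live embryos. That could trim the sickest from each pool, but it would create a difference only if mortality by 24 hours differed, which I have little reason to expect and the siblings will reveal.

So I expect both infected groups to show similar induction of TNF-α, IL-1β, CXCL8a and CXCL8b over their vehicle controls, with no consistent difference across clutches and broadly similar survival.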